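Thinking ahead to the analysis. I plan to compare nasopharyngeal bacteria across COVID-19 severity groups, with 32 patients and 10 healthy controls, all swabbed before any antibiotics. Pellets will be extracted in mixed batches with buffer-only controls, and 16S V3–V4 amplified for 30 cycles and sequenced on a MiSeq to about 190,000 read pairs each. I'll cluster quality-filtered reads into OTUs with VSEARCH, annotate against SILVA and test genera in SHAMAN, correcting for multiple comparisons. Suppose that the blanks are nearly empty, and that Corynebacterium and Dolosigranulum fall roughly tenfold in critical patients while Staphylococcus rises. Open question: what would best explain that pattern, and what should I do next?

Clustering at the usual 97% identity merges close relatives. Could that create this pattern? These three genera differ across V3–V4 by far more than 3%, and all groups are clustered alike, so exact variants should give much the same genus totals.

With clean blanks, mixed batches and no prior antibiotics, the best explanation is a real community shift associated with critical illness, with normal commensals giving way to Staphylococcus. Whether it precedes or follows severe disease remains open.

Next I'll run total 16S and genus-specific qPCR to distinguish commensal loss from staphylococcal overgrowth, check the association against age and respiratory support, and seek early serial swabs to establish the order.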